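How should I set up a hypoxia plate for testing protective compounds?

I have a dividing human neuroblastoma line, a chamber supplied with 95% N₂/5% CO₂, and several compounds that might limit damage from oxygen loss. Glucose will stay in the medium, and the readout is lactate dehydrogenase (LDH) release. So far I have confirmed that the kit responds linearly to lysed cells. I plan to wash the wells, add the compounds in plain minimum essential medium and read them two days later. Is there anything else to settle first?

Plain medium is the usual choice because serum contains LDH, binds drugs and supplies survival factors, but leaving serum out can largely abolish the injury you want to prevent. Serum drives protein synthesis, which costs a great deal of ATP. Resting cells apparently spend little enough to get by on glycolysis, leaving your compounds nothing to rescue.

Keep full serum in throughout:

1. Grow the cells without any starvation period.
2. Make fresh complete medium with 10% fetal calf serum and your usual supplements. Do not assume a lower percentage will do.
3. Equilibrate it under 95% N₂/5% CO₂ for about 15 hours.
4. Immediately before hypoxia, replace the old medium with this, plus compound or vehicle, at 500 µL per well in 24-well plates.
5. Make your first run a pilot of hypoxia and normoxia, each with and without serum, read at 24, 48 and 72 hours. Choose conditions giving clear but incomplete injury above the matched normoxic control. High glucose or crowded cultures might delay damage.
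6. Calculate percent release as 100 × (sample − blank)/(maximum − blank). The blank is the same medium without cells, which accounts for serum LDH. Get the maximum from separate Triton-lysed wells for each condition, since growth will differ.
7. Include 5 µg/mL cycloheximide, which should protect by blocking translation.
8. Check ATP per unit protein at about 12 hours. Do not rely on caspase-3, which can stay inactive.

If damage is slight, examine serum and growth state as well as chamber seals. If a compound protects, measure protein synthesis, because it may simply lower energy demand.

Please do not skip the pilot. The serum effect is known from one neuroblastoma line, and its mechanism is inferred from inhibitors. Results elsewhere are mixed, and cutting serum increases hypoxic death in some non-neuronal tumour lines.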